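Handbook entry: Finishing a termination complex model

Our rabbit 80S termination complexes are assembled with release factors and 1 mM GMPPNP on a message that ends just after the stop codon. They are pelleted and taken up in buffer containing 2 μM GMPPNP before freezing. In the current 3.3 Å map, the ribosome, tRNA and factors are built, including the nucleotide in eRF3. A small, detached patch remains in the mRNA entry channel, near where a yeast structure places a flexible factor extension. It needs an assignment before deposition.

Test GMPPNP first, before borrowing the yeast extension.

1. List each reagent at its highest concentration, because pelleting need not remove it. The actual level is roughly C = C_buffer + f × C_assembly, where f is the fraction of final volume carried over. An illustrative 3% gives 32 μM here.
2. Mark sites the construct leaves empty. Without mRNA, the channel's stacking surfaces and basic residues can hold a free nucleotide.
3. Size the patch against a nucleotide elsewhere in the map. GMPPNP is about 0.5 kDa, whereas a small domain is nearer 8 kDa. Domain-sized or chain-connected density calls for protein or RNA first.
4. Fit GMPPNP, seeking a stacked base and phosphates near basic residues or magnesium. The copy in eRF3 does not preclude another.
5. Compare other additives and ions, refining against one half-map and checking against the other to expose overfitting.
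6. If the fit holds, report density consistent with GMPPNP, probably from reconstitution at 1 mM, and infer no mechanism. Otherwise, leave it unmodeled.

Evidence for such retention is thin, so omit or replace the analog to test it directly.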